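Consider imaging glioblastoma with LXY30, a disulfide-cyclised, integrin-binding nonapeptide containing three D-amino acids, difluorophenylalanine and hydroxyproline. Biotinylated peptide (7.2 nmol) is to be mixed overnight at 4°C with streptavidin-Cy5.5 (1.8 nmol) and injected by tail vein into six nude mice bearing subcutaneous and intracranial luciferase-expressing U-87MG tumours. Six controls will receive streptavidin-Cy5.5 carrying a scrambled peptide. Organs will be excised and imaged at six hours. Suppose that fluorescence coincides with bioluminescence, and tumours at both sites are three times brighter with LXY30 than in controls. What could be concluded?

Streptavidin has four biotin sites, so mixing 7.2 nmol of peptide with 1.8 nmol of protein gives a fluorescent complex carrying up to four peptides, held essentially irreversibly. LXY30 binds integrin α3β1, which U-87MG cells express. A complex this large also accumulates passively through leaky tumour vessels, but the scrambled version shares that route, so the difference between groups measures what the peptide sequence adds. Bioluminescence independently marks the living tumour cells.

Might plasma proteases destroy the peptide within six hours? An ordinary linear peptide could be lost quickly, but cyclisation, three D-amino acids and two unusual residues leave few good cleavage sites in a nine-residue sequence. Breakdown would also leave dye-labelled streptavidin that behaved much like the control, pushing the ratio towards one. It could not readily create a threefold advantage, so it does not threaten the interpretation.

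The result would show that LXY30 targets the complex to U-87MG tumours in a sequence-dependent way, both under the skin and in the brain. Provided that the difference is consistent across the six mice per group, targeting gives about three times the signal of nonspecific accumulation at six hours, and the overlap with bioluminescence places that signal at the tumour. Because intracranial U-87MG tumours have leaky vessels, this demonstrates delivery to the tumour rather than passage across an intact blood–brain barrier. LXY30 would be a useful imaging ligand in this glioblastoma model.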